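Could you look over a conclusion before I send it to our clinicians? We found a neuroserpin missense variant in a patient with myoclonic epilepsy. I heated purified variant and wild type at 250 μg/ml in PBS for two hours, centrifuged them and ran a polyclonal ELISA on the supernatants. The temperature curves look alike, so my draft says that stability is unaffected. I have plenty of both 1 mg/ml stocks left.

That sentence could wrongly clear an unstable variant. Your curves apply only to dilute solution, whereas neurons are crowded with macromolecules that favour self-association, to which serpins are already prone. A defect may emerge only under those conditions.

Repeat the experiment with both proteins in PBS and in 30% Ficoll, all heated together. Using a positive-displacement pipette, combine 25 μl of stock with 75 μl of PBS or 40% (w/v) Ficoll 70 in PBS. Run triplicates every 2°C through each transition, with separate 4°C references for all four series.

Fit the midpoints and subtract wild type from variant within each medium. Then take the Ficoll result minus the PBS result. A confidence interval wholly below zero supports a weakness that PBS missed.

Confirm it by diluting cooled samples to equally low Ficoll levels before centrifugation, and look for soluble oligomers by native PAGE, since they can mask epitopes. This approach rests on limited evidence, so your variant may still prove normal. Meanwhile, write "no difference detected in dilute buffer".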